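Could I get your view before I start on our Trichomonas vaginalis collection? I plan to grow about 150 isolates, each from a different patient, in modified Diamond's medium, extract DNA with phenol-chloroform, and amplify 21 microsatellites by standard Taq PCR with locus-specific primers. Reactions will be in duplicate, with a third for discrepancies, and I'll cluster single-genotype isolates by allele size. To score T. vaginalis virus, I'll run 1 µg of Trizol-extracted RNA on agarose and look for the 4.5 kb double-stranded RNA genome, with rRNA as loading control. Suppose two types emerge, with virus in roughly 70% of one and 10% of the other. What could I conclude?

Phenol-chloroform brings RNA through along with DNA, so infected isolates could carry viral genome into your PCRs. Could that shift their genotypes and manufacture the association? The virus would have to serve as a template, but it is double-stranded RNA with no DNA stage, and Taq copies RNA very poorly under standard conditions. A 4.5 kb genome would also need chance matches to both primers, giving allele-sized products at enough of your 21 loci to drive the clustering. That isn't realistic, so your genotypes and virus scores are independent measurements.

You could conclude that your collection contains two genetic types that differ strongly in virus carriage. If they are similar in size, with roughly 60 to 75 isolates each, 70% against 10% is a sevenfold difference and far beyond chance. I'd report the proportions of isolates with detectable viral RNA, with confidence intervals and Fisher's exact test. Whether one type is more susceptible or has simply inherited the virus along its lineage would be the next question. I'd go ahead as planned.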